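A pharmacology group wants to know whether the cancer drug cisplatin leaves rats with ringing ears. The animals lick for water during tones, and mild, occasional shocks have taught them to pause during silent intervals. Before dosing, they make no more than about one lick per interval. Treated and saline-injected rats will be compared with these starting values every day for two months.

Silent licking reflects both hearing a phantom sound and no longer expecting punishment. Attributing an increase to the first requires holding the second constant. Without shocks, even saline rats drift past baseline, whereas sparse punishment can restrain them while tinnitus-like licking survives.

It follows that both groups should keep their training current and schedule after dosing. Shock at most half of silent licks, sparing the first two seconds, with caps of two per preceding frequency band and ten per session. This extrapolates from noise exposure, so verify that saline rats remain suppressed.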